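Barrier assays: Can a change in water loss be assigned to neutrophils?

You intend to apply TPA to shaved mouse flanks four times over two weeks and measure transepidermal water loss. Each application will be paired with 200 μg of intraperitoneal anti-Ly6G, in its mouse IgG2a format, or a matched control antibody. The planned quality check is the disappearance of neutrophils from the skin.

Problem: That check overlooks a second change. In TPA-treated mice, this antibody virtually eliminates neutrophils while increasing the number of circulating monocytes. Any influence of those cells on water loss remains to be shown.

Diagnosis: Obtain absolute neutrophil and monocyte counts from blood a day after every dose, and from endpoint skin digests spiked with counting beads. Leave Ly6G out of the neutrophil gate. Use inflamed isotype recipients as the reference. A larger monocyte percentage needs no action if reasonably precise counts match.

Correction: When monocyte numbers are up in blood or skin, rerun the experiment with rat 1A8, giving 200 μg intraperitoneally at each of the four applications, alongside a rat isotype group. This version produces no detectable monocyte rise in the model, but spares more neutrophils, so a negative result from it alone is weak. Mice can also neutralize rat antibody. Confirm that endpoint skin is substantially depleted and monocytes are level.

Decision: Accept matching water-loss results as evidence against a monocyte explanation. With conflicting results, poor depletion or another monocyte increase, suspend the conclusion and test genetic neutropenia using the same counts.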